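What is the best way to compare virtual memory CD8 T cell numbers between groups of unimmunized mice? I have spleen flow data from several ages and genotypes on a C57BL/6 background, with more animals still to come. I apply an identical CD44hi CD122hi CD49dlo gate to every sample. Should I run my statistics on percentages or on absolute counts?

Report both, but change the panel first, because either number currently combines two cell types. A sizable part of that gate consists of Ly49+ CD8 Tregs. These crest at roughly 10–12 months and seem independent of T-bet, while Ly49− virtual memory cells need T-bet and keep building up into old age. Identical gating therefore gives unequal contamination, which can exaggerate midlife gains or conceal knockout losses.

Stain the remaining animals with anti-Ly49 clone 14B11 in a separate color. Within live singlet CD3+ CD8β+ cells, draw your existing gate and divide it by Ly49, taking naive CD8 and NK cells as negative and positive guides. If f is the positive fraction, virtual memory frequency is your old frequency × (1 − f). Convert both subsets to cells per spleen.

Measure f in every mouse. A borrowed average cannot rescue your earlier files, which should be labeled as mixed populations. Reports from different groups do not all agree, so test the split in your colony by confirming that Helios staining is concentrated among Ly49+ cells.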